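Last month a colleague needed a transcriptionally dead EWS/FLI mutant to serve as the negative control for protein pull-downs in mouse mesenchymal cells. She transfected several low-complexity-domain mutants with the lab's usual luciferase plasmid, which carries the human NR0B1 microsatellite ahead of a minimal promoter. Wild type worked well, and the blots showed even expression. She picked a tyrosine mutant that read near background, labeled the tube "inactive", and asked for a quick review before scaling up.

Retest the candidates on about 1.6 kb of native NR0B1 promoter, including the repeat and transcription start site, alongside the current reporter. Include wild type, empty vector and an EWS-domain deletion, and score each reporter separately. A mutant can be almost silent on the isolated repeat, equal wild type on the native promoter, and retain partial endogenous activity, which would spoil her negative control. Evidence for this is narrow and may not carry over to mouse cells. She should choose a mutant that fails both reporters, then check its effects on endogenous genes.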